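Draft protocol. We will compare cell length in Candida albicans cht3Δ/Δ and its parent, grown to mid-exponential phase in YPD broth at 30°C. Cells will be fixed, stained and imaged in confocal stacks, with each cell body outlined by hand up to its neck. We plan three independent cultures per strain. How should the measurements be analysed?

Comments. Per-cell values for a strain that stays joined bring to mind cloned DNA, where two inserts can be mistaken for one when assembly hides their junctions. That error requires unresolved boundaries. A cytometer would read this mutant's broth-grown chains as oversized individuals, which is why suspensions for counting are grown on Winge agar. Your outlines resolve every cell, however, so each length belongs to one body. Keep the broth and analyse as usual.

1. Code the images and measure about 100 cell bodies per culture in random fields.
2. Calculate one mean for each culture.
3. Compare the three means per strain, reporting the difference and its confidence interval.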